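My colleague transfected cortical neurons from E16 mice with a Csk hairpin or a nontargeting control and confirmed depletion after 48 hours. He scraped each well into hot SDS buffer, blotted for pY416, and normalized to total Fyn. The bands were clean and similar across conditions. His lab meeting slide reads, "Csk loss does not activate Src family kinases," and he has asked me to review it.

Blotting total lysate is standard, but it averages the membrane kinase that Csk restrains with internal Fyn that probably never responds. His conclusion is therefore premature. He should repeat the harvest, labeling intact neurons with cold sulfo-NHS-biotin, quenching, and lysing in 1% Triton with phosphatase inhibitors. Omitting SDS lets the kinases accompany surface proteins onto streptavidin beads. He should then compare pull-down pY416 divided by input pY416 between paired cultures. More signal on the beads with unchanged input would point to local activation that his first blot missed.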